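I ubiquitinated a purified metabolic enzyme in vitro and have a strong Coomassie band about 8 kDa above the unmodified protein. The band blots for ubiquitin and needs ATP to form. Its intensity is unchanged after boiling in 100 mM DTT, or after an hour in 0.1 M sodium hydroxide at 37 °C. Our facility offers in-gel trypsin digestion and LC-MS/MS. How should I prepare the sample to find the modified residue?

A hasty site list could mistake iodoacetamide's double adduct for diglycine, since both add 114.0429 Da. Alkylate with chloroacetamide and include the no-ATP control.

Otherwise, use the routine preparation. Gentler handling matters for ubiquitin on cysteine, serine or threonine, especially when scarce, because DTT cleaves thioesters, and heat or long alkaline digestion can remove some ester-linked ubiquitin. Your band withstands both DTT and hydroxide, which indicates an amide bond. Boil, reduce, run the gel and digest overnight with trypsin. Search for diglycine on lysines and the protein's N-terminus, requiring fragments that localise it.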